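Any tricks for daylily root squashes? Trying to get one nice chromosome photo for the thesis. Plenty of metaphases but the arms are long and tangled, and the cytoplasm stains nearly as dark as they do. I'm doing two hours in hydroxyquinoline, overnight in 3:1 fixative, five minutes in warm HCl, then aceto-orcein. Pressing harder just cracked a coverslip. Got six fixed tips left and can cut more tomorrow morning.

Your pretreatment is probably too mild for chromosomes as large as daylily's, and the dark cytoplasm suggests too little hydrolysis or too much orcein. The fixed tips won't shorten any further, so use those six to sort out the staining and count on fresh roots for the photo.

Tomorrow, cut vigorous white tips about a centimetre long. Give half 0.05% colchicine for three to four hours at room temperature, with gloves, and half 2 mM hydroxyquinoline for four to five hours at about 18°C. If you have no colchicine, 24 hours in ice water is a good substitute. Fix overnight in freshly mixed 3:1.

Meanwhile, rinse three of your fixed tips and try 8, 10 and 12 minutes in 1 M HCl at a measured 60°C, preheating the acid. This removes the RNA that contributes to background and loosens the cells. If you can get Schiff's reagent, stain in it for an hour in the dark, since Feulgen staining leaves the cytoplasm almost clear. Otherwise, use filtered 1% orcein for 10 to 15 minutes. Either way, squash in a clean drop of 45% acetic acid, then repeat the best timing on the other three. If the tissue stays tough, try 2% cellulase with 1% pectinase in citrate buffer for 30 to 45 minutes at 37°C.

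Spreading depends mostly on using very little tissue. Keep just the millimetre behind the root cap, tease it apart and remove every lump, as lumps and grit are what crack coverslips. Hold one corner of the coverslip, tap with a pencil eraser, warm briefly without boiling, and press straight down through filter paper on a flat bench.

Look for intact cells with all 22 chromosomes, or 44 in a tetraploid, and photograph them that day under oil. A green filter improves contrast considerably with either stain, and nail varnish around the edges buys you time to search.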